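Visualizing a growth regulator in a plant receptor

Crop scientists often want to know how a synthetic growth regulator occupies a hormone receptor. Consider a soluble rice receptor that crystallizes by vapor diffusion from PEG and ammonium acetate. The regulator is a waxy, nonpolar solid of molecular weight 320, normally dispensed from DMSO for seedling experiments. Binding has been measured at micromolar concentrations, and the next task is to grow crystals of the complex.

Choose the stock solvent by what happens after it enters the drop. Crystallization calls for nearly millimolar ligand, and diluted DMSO may be unable to hold that much of a nonpolar substance. The resulting precipitation can suppress crystals altogether. A surfactant may prevent this, probably by taking the ligand into micelles.

Prepare a vehicle containing, by volume, 25% Cremophor EL, 24.5% ethanol and 40% PEG 400, with 5 mM Tris-HCl pH 8.0. For a 10 mM stock, divide 100,000 by the molecular weight to obtain microliters per milligram, here about 313. Combine 1 µl each of receptor, at roughly 10 mg/ml, and reservoir, then add 0.2 µl of stock and seal the well.

Because this formulation is known from only one kinase complex, test it next to DMSO. For each solvent, leave out the receptor in one control to reveal ligand insolubility, and leave out the regulator in another to reveal poor protein tolerance. Where DMSO gives heavy precipitate, change the vehicle before lowering the dose, which can reduce occupancy. Where it gives crystals with ligand visible in an omit map, retain it.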